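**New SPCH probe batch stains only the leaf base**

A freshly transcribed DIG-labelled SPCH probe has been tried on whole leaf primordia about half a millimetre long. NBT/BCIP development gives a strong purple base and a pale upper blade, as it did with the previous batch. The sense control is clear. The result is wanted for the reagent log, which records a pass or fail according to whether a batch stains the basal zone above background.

**Assessment:** The ordinary colour reaction is suitable for this check. A pale upper blade becomes a concern when it is used to decide where SPCH ends or how much it overlaps MUTE. Sparse expressing cells can escape staining there, so those measurements need tyramide-amplified fluorescence and confocal microscopy. This log entry depends only on the strong basal zone, which NBT/BCIP shows well. Undetected cells elsewhere could not alter the verdict.

**Action:** Complete the usual side-by-side check, or go straight to step 7 if your run already included these controls.

1. Divide similarly sized primordia from one fixation among three tubes, for the new probe, the previous probe and the sense control.
2. Pretreat and hybridize them under your standard conditions, using equal probe concentrations.
3. Give all tubes the same stringency washes, and block.
4. Incubate with alkaline phosphatase-conjugated anti-DIG at your established dilution, then wash thoroughly.
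5. Equilibrate in alkaline detection buffer, add NBT/BCIP, and develop in the dark. Inspect the tissue at intervals.
6. When the previous batch shows a distinct basal signal, stop all three reactions together by rinsing in Tris-EDTA buffer.
7. Mount the samples and photograph them in bright field with identical illumination and exposure.
8. Pass the new batch if its basal staining clearly exceeds the sense control.

**If the check fails:** When only the new probe is weak, examine its integrity on a gel and its labelling on a dot blot. When both antisense probes are weak, suspect the tissue or the detection reagents. When the sense sample also turns purple, review the washes, blocking and development time.

**Record:** The staining described here is a pass. Enter the batch number, probe concentration and development time, attach the photographs, and note that basal SPCH signal was detected.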